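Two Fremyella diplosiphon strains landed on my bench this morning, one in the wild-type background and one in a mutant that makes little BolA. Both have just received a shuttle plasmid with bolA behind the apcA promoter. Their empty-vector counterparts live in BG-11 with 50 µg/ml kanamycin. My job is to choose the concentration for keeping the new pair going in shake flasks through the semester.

I should be thinking in single digits, roughly tenfold below the controls, because stronger selection likely means more plasmid and eventually a fatal load of BolA. The wild type goes into 3.5 µg/ml, its probable ceiling, with a spare flask at 2. The mutant may take a little more, so each host gets its own halving series from 50 to about 1.5. Initial growth can flatter a strain by about fourfold. I'll therefore decide only after several transfers, pelleting a sample each time and ruling out doses where lysis turns the liquid pink or blue.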